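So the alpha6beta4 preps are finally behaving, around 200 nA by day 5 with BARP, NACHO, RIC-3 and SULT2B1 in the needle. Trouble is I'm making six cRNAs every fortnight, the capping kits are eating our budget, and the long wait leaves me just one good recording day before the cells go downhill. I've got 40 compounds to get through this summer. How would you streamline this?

I'd first stop making RNA fortnightly. A standard capped reaction yields roughly 20 µg, enough for over a thousand oocytes at 10 ng each, even with losses. Make one summer's supply, premix at your working ratio, test it, and store single-use 2 µL aliquots at -80 °C.

Keep the recipe that works, but try dropping each helper in turn on spare cells, starting with NACHO and RIC-3. To gain recording days, try doubling the subunit RNA and checking from day 3. Keep cells individually at 16 to 18 °C with pyruvate, antibiotic and daily medium changes. If the window stays narrow, inject on two consecutive days each week for two recording days.

Then screen all 40 at one concentration, say 10 µM, on three oocytes each, alone and with acetylcholine near its EC50. Bracket with control responses, test several compounds per cell when washout is complete, and save full curves for the best handful.

If expression still limits you, an alpha6/alpha3 chimera usually gives larger currents and retains the alpha6 extracellular binding domain. It is less suitable for pore blockers or transmembrane modulators, so confirm hits on your present receptor.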